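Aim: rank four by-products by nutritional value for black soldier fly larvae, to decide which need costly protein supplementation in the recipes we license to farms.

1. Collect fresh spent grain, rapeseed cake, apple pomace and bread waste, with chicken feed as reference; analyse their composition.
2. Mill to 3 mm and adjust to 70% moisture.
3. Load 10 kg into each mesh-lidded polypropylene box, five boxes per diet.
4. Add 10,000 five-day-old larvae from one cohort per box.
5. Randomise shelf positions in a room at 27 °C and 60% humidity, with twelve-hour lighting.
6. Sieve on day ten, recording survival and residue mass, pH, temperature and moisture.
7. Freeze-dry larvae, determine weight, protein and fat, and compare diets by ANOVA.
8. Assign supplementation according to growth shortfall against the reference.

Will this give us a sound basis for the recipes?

The recipes depend on a growth shortfall meaning a protein shortage, so the question is what else could hold these larvae back.

Cohort and shelf effects are well controlled. Each larva receives roughly 0.3 g of dry feed, which should be adequate, and common milling reduces particle size differences. Harvesting on day ten may disadvantage slower diets, but that is commercially relevant.

Temperature is harder to dismiss. Ten kilograms of wet feed with 10,000 larvae generates considerable larval and microbial heat, and the core can run roughly ten degrees or more above the room. Readily fermented diets may overheat while others stay near the optimum, so a nutritious feed could grow poorly. Randomising shelves cannot remove heat generated by the diet itself, and a reading on day ten may miss a peak that passed days earlier. Farms also experience self-heating, but their bed depths and ventilation will differ from yours.

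Even at equal temperatures, a shortfall would not identify the limiting nutrient. Rapeseed cake is already rich in protein, but its glucosinolates may restrict growth. Pomace is low in protein but also acidic and fibrous, while bread at 70% moisture can become an airless paste. Composition analysis will flag likely deficiencies, but cannot show whether adding protein would improve growth. Step 8 could therefore prescribe your most expensive ingredient where it achieves nothing.

I am confident that the current design risks misassigning supplementation, though less sure how much heating will affect the ranking, and I would make two changes. First, log core temperatures throughout, using shallower beds or more ventilation to keep diets within a similar range. Second, run each by-product with and without added protein at equal total dry matter, and base the recipes on whether the measured gain pays for the supplement.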